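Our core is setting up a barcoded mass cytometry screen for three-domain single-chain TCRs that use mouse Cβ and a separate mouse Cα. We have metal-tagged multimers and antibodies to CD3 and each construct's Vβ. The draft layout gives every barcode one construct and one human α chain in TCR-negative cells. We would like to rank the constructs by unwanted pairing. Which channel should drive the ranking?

Change the layout before choosing a channel. An α chain with no other partner will rescue almost any such construct, whether you detect it with metals or fluorophores. T cells receiving your product will contain competing β chains and Cα, so the ranking should reflect what survives them.

Assign barcodes to each construct alone, with Cα, with α, with α and β, and with α and Cα both with and without β. Use a nonparental full-length β from another Vβ family. Repeat the set with a CDR3α point mutant that, given Cα, reaches the surface but cannot bind multimer. Include the parental α among your test chains.

Use the Vβ channel for mispairing only where Cα is omitted. CD3 cannot identify it once ordinary αβ receptors form. In mutant samples containing parental α, restored multimer signal reports Vα replacement.

Rank highest the constructs with little rescue or replacement under competition and strong unmutated binding with all partners present. Evidence for this approach is thin and there is no cutoff, so replicate the transfections and confirm in primary T cells.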